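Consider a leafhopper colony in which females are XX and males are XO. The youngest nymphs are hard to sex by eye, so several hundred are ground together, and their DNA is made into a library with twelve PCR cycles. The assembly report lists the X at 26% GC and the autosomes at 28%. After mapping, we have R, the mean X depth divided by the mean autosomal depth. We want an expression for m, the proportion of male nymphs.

Depth reflects copy number multiplied by recovery, and PCR can recover AT-richer fragments poorly. Let b be the X's recovery relative to autosomes. Females yield b and males b/2, so with equal DNA contributions:

R = (1 − m)b + mb/2, giving m = 2(1 − R/b).

Assuming b = 1 turns lost fragments into males. In *Strongyloides ratti*, a similar GC gap is thought to lower b to roughly 0.68, enough to create an entire male signal. Findings vary between laboratories, so first measure b in replicate, identically processed libraries of female leafhoppers.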